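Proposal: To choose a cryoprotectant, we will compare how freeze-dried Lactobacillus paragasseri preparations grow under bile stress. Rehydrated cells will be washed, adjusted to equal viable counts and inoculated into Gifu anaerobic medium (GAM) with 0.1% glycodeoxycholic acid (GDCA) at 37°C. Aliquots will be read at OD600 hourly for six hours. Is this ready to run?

Review: Unequal survival of drying might confound the comparison, but matching viable counts deals with that.

What remains untested is whether the challenge medium stays liquid throughout. A mixture that stiffens with time passes inspection at the start, then yields unrepresentative aliquots just as the treatments begin to separate. Here every preparation meets the same GDCA broth, so the entire ranking is exposed. The errors could run either way, and might select the wrong cryoprotectant.

Please revise before running. GAM can gradually solidify with 0.1% GDCA, for unknown reasons, whereas 0.05% supports a six-hour series. Halve the GDCA or, if any bile salt will serve, substitute 0.1% taurodeoxycholic acid, which remains usable although it has the same steroid core. Since the evidence is a single report, add a full-length pilot with inoculated and uninoculated tubes, tilted and pipetted hourly. Any condition that thickens needs a lower dose and another pilot.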